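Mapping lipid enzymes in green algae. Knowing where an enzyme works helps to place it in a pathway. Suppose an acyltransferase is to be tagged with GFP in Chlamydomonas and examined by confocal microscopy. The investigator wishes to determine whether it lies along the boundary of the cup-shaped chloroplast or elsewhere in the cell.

A fluorescent boundary is evidence of a tagged protein only when it can be distinguished from the organelle's native emission. In Nicotiana benthamiana leaf protoplasts expressing aquaporin fusions, that emission can mimic a GFP-labeled envelope. An alga may behave differently, but neither a crisp outline nor the spectral distance between GFP and chlorophyll shows that it is exempt.

The essential comparison is therefore with the untagged parent, cultured and mounted in the same way. Many cells from two preparations are imaged without changing the settings. This captures background from any pigment, without revealing which is involved. When the parent's outline is absent or much weaker, conventional imaging is sufficient.

When the outlines are similar, fluorescence lifetime imaging is the next step. The decay at the boundary is examined for a component matching an unambiguous GFP reference. If none appears, GFP is reported as undetectable there.

Markers must then distinguish the envelope from closely apposed cytosol and endoplasmic reticulum. The enzyme is assigned to the envelope only when both the identity and the position of the signal are supported.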